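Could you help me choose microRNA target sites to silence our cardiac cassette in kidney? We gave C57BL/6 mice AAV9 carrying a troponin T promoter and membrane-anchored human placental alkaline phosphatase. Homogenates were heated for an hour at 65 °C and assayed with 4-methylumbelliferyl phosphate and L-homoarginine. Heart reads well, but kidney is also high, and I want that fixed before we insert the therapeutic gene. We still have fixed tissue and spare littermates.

Mouse kidney can retain high phosphatase activity of its own despite both heat and L-homoarginine. Your reading is probably background, which no microRNA site could lower, so find out whether there is anything to silence before you clone.

1. Give several littermates vehicle, and assay their organs alongside your treated samples. A buffer blank contains no kidney enzyme and cannot substitute.
2. Convert slopes to enzyme amounts with placental phosphatase standards, and divide by protein. For each organ, calculate treated mean minus vehicle mean, with a confidence interval.
3. Stain treated and vehicle kidneys for the reporter, whole and sectioned, using treated heart as the positive control.

Redesign for kidney only if it shows an excess over vehicle that staining or reporter mRNA supports. If both groups read similarly high and staining is negative, these data give you no reason to change the cassette. Leave kidney out of the specificity comparison and explain why. High background can hide weak expression, so measure renal reporter mRNA if even a little therapeutic protein there would matter.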